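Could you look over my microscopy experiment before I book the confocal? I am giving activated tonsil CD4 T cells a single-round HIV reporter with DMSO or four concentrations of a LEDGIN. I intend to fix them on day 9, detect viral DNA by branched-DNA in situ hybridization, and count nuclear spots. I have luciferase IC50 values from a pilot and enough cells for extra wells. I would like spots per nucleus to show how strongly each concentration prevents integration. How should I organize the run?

Build the integration curve from a day 3 harvest, and use the images to describe what remains later. In dividing primary T cells, those expressing the reporter seem to be outgrown. DMSO wells can lose much of their proviral load within a week, while proviruses silenced by the LEDGIN stay. Your day 9 slides could show as many spots with drug as without, or more, despite real inhibition. Simply fixing earlier would not solve this, because the probes also detect unintegrated DNA.

1. Set up DMSO, the LEDGIN series and a raltegravir series at equal multiples of each drug's IC50. Include uninfected cells, since imaging background is roughly 0.1 to 0.2 spots per cell.
2. On day 3, remove cells for nested Alu-LTR qPCR, normalized to a single-copy gene, and for luciferase, normalized to protein.
3. Divide integrated copies per cell at each dose by the DMSO value, and fit your curve to those fractions. Divide DMSO-normalized luciferase by the same fractions to estimate relative expression per provirus.
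4. Sample the same wells for Alu-LTR qPCR on day 7, and again when you fix if you keep day 9.
5. Calculate each well's retention as late copies per cell divided by day 3 copies per cell. Treated retention divided by DMSO retention tells you how much the late harvest overstates residual integration.
6. If that factor grows with concentration, label the image data "persisting proviruses per cell." If retention is even across wells, background-corrected spots can support the integration curve.

Late spots that decline with raltegravir but hold steady or increase with the LEDGIN point toward selection more than leftover unintegrated DNA. Be careful with the highest raltegravir doses, which can also leave poorly expressed, stable proviruses. Normal cell density will not exclude selection.

The outgrowth has not been shown directly, and few donors have been examined. Adding days 2 and 4 will show whether your early estimate is already drifting.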